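Can more of a helpful thing undo its own effect? Porous polymer beads are made by dispersing an oily solution in water. Raising the proportion of oil first enlarges their pores and then shrinks them, possibly because the droplets harden so slowly that the pore-forming additive escapes.

Blood is spun to remove platelets, which inflate measurements of the lipid sphingosine 1-phosphate. Moderate spins lower the reading, but long, hard ones raise it slightly again, perhaps by squeezing lipid from red cells. Both procedures work best at an intermediate setting.

**Exercise.**

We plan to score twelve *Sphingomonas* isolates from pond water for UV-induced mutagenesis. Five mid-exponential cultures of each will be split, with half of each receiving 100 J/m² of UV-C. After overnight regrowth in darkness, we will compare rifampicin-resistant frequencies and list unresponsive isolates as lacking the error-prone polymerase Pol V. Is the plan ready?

**Solution.** One strong treatment is being trusted without a milder comparison. If a competing loss grows with the treatment, the useful output can pass its peak unnoticed. Here UV replaces the oil or the spin, and the loss is probably the death of cells that would have become mutants. Mutable isolates could therefore be listed as unresponsive.

The plan needs lower doses. Pseudomonads that barely respond at 100 J/m² can show roughly 5- to 60-fold induction at 5 J/m², and even those with several Pol V operons can be UV-sensitive. For *Sphingomonas* this is only a suspicion, so check it with 0, 2, 5, 10, 20 and 100 J/m², measuring survival immediately. Stronger induction at a low dose would confirm it. Leave Pol V status to genetic tests, and mark any negative obtained only at 100 J/m² as inconclusive.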